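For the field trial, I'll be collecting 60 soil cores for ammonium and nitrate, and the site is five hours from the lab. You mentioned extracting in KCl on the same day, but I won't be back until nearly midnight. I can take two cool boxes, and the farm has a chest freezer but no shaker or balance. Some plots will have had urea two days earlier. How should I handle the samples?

I'd take the KCl with you and extract at the farm, because the urea plots will be changing quickly and chilling only slows that. A cheap battery balance reading to 0.01 g and shaking by hand are enough.

Beforehand, fill 60 labelled bottles with 50 mL of 2 M KCl each, plus spares and three blanks. Keep cores chilled as you collect them, working block by block with unfertilized plots first and cleaning the corer between plots. Mix each core well, add about 10 g to its bottle and record the exact weight. Seal another 20 g or so in a bag for drying at 105 °C to get moisture content.

Work in batches, shaking the bottles together in a crate for a minute every ten minutes over an hour. Let them settle briefly, then syringe filter about 10 mL into tubes, treating the blanks identically because filters can release ammonium. Put the tubes in the chest freezer until you leave, bring them home on ice, and store them at -20 °C. Allow three or four hours, take a helper if you can, and compare hand and machine shaking on spare soil first.

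If time is too tight, keep the bagged soil on ice, refrigerate it at midnight and extract first thing next morning. That is usually fine for plots without recent urea, but residual urea will keep turning into ammonium. Use the same method across all treatments you plan to compare. I'd freeze the soil itself only if the delay will exceed about two days, and then put it into KCl still frozen, since thawing can release mineral nitrogen.

Freeze your ice packs at the farm on arrival, and keep one cool box shut for the journey home. Remember that unhydrolysed urea won't show up as ammonium or nitrate, so save some extract for a urea assay if you want to account for the applied nitrogen.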